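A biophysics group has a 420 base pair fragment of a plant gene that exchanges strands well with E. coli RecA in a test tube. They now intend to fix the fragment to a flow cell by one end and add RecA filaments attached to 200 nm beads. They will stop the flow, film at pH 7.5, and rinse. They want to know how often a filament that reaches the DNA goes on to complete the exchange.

The data arise as beads wander past the glass and are occasionally held there. Free diffusion seldom keeps a bead this size in place beyond 200 ms, so longer stays define the encounters, N. Some become joints that withstand rinsing, S. A subset of these, P, have the Brownian motion of a full-duplex standard. Hence

P/N = (S/N) × (P/S).

The first factor, the tethering efficiency, depends strongly on the target's ends. A short blunt duplex that works in solution gives almost nothing once anchored at pH 7.5, and longer filming cannot improve a probability per encounter. Complementary single-stranded ends bring it to between one and two in ten, probably by making entry easier. The procedure follows from this.

First, keep the 420-nucleotide strand, anchored at its 5′ end and fully complementary to the invader, but shorten its partner to the central 348 nucleotides. Each end then has 36 unpaired bases.

Second, prepare all three strands by separate PCRs, using nested primers for the short one. Prime each unwanted strand with a 5′-phosphorylated primer so that lambda exonuclease destroys it.

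Third, gel-purify both the individual strands and the annealed target. Any uncovered anchor strand could inflate S by simple hybridization.

Fourth, join the bead to the invader's 5′ end and preincubate at pH 7.5 with 2 µM RecA, 2 mM ATP and ATP regeneration. Film for 15 minutes, rinse, and count N, S and P.

Fifth, run controls with no RecA, with ADP and with unrelated DNA, expecting a few percent at most. Demonstrate displacement separately through the loss of beads placed on the outgoing strand.

With P/S near two thirds, about one encounter in ten yields product, and fields needed = desired products / (encounters per field × 0.15 × 0.65). The tail design has not been optimized, so confirm those factors locally. Tails may also allow an annealing-assisted start. If that would defeat the question, use the original fragment at pH 6.5 and collect about threefold more encounters.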